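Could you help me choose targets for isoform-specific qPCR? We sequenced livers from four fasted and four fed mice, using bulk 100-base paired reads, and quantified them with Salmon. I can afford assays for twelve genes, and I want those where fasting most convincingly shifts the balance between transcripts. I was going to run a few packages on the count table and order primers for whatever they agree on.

The usual route is to feed one table to several packages and keep the overlap. Its flaw is that they need different inputs and differ greatly in power. With four mice per group, satuRn will probably detect little, so demanding agreement could empty your shortlist.

1. Rerun Salmon with `--numGibbsSamples 100` if you have no resamples. These reveal the extra variance caused by reads that fit several isoforms.
2. Install at least edgeR 4.6 and limma 3.64. You want the rewritten diffSplice, which is much more powerful than satuRn at this size and controls false discoveries. Avoid the older diffSpliceDGE.
3. Import with `catch <- catchSalmon(paths)` and calculate `catch$counts / catch$annotation$Overdispersion`. Keep the raw matrix too.
4. Put the divided counts in a DGEList with gene identifiers. Only then apply filterByExpr and normLibSizes.
5. Fit the diet design with glmQLFit, and call diffSplice with the gene identifiers and the fasting coefficient.
6. Rank genes with topSplice. Simes P-values favor one standout isoform, which suits your assays, whereas F-tests favor several changing together. Use the transcript t-tests to decide which isoform to amplify.
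7. Match the input to any second opinion. Divided counts suit limma and gene-level DEXSeq, although DEXSeq's transcript tests remain too liberal. Give satuRn raw estimated counts, since division moves more false positives to the top of its list, exactly where you would pick targets. Skip DRIMSeq, which makes too many false calls either way.
8. Take up to twelve genes that pass your false discovery threshold in diffSplice, even if satuRn misses them.

This advice rests on simulations, and other labs report mixed results, so check it before ordering. Plot biological coefficient of variation against abundance before and after division. Ambiguous transcripts should settle onto the trend, and the prior degrees of freedom should rise. The t-test P-value histogram should be level except near zero.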